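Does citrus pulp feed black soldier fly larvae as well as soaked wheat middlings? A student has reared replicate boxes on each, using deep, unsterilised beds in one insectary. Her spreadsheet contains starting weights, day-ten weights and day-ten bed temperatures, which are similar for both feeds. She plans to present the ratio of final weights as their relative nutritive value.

That ratio would assign to nutrients any effect of the beds' own heat. To see why, let g be daily growth in percent, calculated as 100 × ln(today's weight / yesterday's weight). Then:

Final weight = starting weight × exp(sum of daily g / 100).

Each day's g depends on both food and temperature, so all ten days' temperatures enter the result. She knows only the last. It cannot stand in for the others, because beds warm and cool on their own timetables, sometimes separating by upwards of 20 °C before meeting again. Her present data leave both heat and nutrition open.

The missing terms must be measured in a new run. From setup, take core temperature, pH and a sample weight daily in every box, checking the edges and the larvae's position too. Plot g alongside temperature and look for dips during or after peaks. Similar temperature curves ease the concern. Different ones mean the ratio describes feed and bed conditions together. Heat's share is uncertain, and testing it requires otherwise identical cooled and uncooled boxes of each feed.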